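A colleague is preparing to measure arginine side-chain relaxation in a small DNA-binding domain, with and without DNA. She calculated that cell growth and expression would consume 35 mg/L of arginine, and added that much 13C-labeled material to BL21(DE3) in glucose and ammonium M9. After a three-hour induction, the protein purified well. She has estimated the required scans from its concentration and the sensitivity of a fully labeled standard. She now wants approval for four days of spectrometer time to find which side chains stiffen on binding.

The booking should wait, because the scan estimate assumes nearly complete labeling. Feedback inhibition does not make a consumption budget sufficient in this strain. Incorporation is sigmoidal, remaining low up to about 40 mg/L and exceeding 85% at 80–120 mg/L. Her sample is probably weakly labeled. Since halving the signal quadruples the time needed, four days could leave the rates too uncertain to compare.

She should first record 1H–13C HSQC spectra of her sample and a concentrated unlabeled reference. The labeled fraction is roughly 0.011 × R/s, averaged over arginines, where R is the labeled-to-reference Cδ–Hδ height ratio and s is the mean ratio for methyl peaks. This check matters because the dose response has not been consistent across labs.

If labeling is low, she should remake the protein with 100 mg/L of free arginine, shrinking the culture if label is scarce. She should add it at an OD600 of 0.6, induce 30 minutes later and harvest after three hours at 37 °C. The scan estimate should then come from that sample's actual signal.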